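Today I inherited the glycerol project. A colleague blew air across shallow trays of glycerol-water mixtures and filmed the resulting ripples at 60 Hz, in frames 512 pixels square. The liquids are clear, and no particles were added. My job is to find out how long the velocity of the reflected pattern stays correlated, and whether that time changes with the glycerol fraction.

What would a tracker hold on to here? There are only lookalike crests that change shape. Kanade-Lucas-Tomasi tracking could hop between them even at its standard 31-pixel width, and those hops would weaken the correlation. I could mistake that for a viscosity effect.

Although my instinct is to measure locally, I'll widen the window to 129 × 129 so that many crests constrain each match, and use one pyramid level to keep remote crests out of reach. I'll allow 8 pixels of forward-backward error, as demanding 0.25 could cost me most trajectories.

Then I'll seed minimum-eigenvalue points at the midpoints of many intervals, tracking 32 frames toward either end. Velocity is next position minus current position. Within each mixture, I'll subtract the all-track mean to get u, then average u(t)·u(t+τ) at each lag τ. Centering tracks individually would create false negative correlations at long lags.

These numbers were tuned by eye for water and may not transfer. On the thinnest and thickest mixtures, I'll compare overlays, spikes and surviving fractions with 31-, 65- and 129-pixel windows.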